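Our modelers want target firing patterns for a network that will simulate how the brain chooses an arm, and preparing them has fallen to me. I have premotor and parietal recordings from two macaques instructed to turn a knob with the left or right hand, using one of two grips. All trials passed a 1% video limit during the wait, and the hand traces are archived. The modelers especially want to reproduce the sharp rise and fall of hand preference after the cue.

The network will learn whatever I supply, including activity caused by twitches below the video limit. If those twitches depend on the instruction, simple trial averages could turn a monkey's habit into a supposed selection mechanism. The behavior therefore comes first.

1. I will reference each hand's luminance and centroid position to values before the cue, so that early movements remain visible.
2. Within each monkey's accepted trials, I will predict the instructed hand by cross-validated linear discriminant analysis across cue and delay, and compare with shuffled labels.
3. I will repeat this for grip to learn how far any problem extends.
4. I will compare each hand's traces with the timing of that monkey's tuning.

The main decision follows. If the sharp peak occurs only where motion predicts the hand, I will flag it as possibly movement-related. Planning targets should rest on an animal with uninformative motion, and if neither qualifies, I must say so.

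If the monkeys disagree, I will also extract what they share.

1. For each area, I will fit demixed principal component analysis, which separates activity by task factor, to each monkey and to the pooled neurons, with cross-validated regularization and about 30 components.
2. I will concatenate each component's time courses across conditions and retain pooled components with an absolute correlation of at least 0.6 with some component in each monkey, trying nearby cutoffs too.
3. I will rebuild each monkey's activity as FDX, where X holds its centered rates and D and F are the retained decoder and encoder weights for its neurons, and then reassess tuning.
4. I will document the discarded components, their variance, and which monkey drove them.

The modelers need to know that this filter removes real individual differences, keeps shared artifacts, and partly builds in agreement. Any link to movement remains correlational, and excluding isometric contraction would take electromyography.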